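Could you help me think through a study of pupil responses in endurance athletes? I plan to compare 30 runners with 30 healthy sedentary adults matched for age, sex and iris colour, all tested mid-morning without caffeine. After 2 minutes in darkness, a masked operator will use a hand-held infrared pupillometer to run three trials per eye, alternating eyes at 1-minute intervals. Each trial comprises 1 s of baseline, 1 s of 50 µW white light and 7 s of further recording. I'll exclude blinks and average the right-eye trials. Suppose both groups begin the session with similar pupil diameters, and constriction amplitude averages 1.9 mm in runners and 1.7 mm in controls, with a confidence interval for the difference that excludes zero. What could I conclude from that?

Let's start with what the method assumes. Hand-held infrared pupillometry was built for human eyes with a clearly visible pupil edge, clear optics, an intact retina and an iris free to move. Healthy runners and sedentary adults should both have these properties. After two minutes in darkness we'd expect pupils of roughly 6 to 7 mm, so a constriction below 2 mm stays clear of the mechanical limit. Retinal dark adaptation will be incomplete, but equally so in both groups.

Next we should ask whether the pupil recovers between flashes. Light in either eye constricts both pupils, so our real recovery interval is about one minute, even though each eye is tested every two. Most redilation after a one-second flash takes only seconds, and any lingering response to this modest white stimulus should be small by a minute. To explain a 0.2 mm amplitude gap, we'd need one group to remain several tenths of a millimetre more constricted than the other, as a rough estimate. That is unlikely, and the baseline recorded before every flash lets us confirm it.

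Then we consider what amplitude means. Constriction is driven mainly by the parasympathetic supply to the iris, but its size also reflects retinal input, opposing sympathetic activity and iris mechanics. Similar starting diameters remove the most obvious alternative, that runners simply had more room to constrict.

We can therefore conclude that these runners have a modestly larger pupillary light response under your conditions, by about 0.2 mm or 12%, with the confidence interval giving the plausible range. That is consistent with greater parasympathetic responsiveness at the eye. Because we are comparing existing groups, it shows an association with endurance running, without establishing that training caused it or that cardiac vagal tone differs.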